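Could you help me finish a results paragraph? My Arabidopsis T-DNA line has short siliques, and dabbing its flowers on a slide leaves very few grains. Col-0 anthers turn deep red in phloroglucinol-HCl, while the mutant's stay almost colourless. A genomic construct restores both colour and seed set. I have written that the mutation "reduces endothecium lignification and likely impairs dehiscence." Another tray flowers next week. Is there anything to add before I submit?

Remove that claim for now, even with "likely." The dye mainly reports coniferaldehyde residues. An almost colourless anther can keep its lignin autofluorescence and open on time, yet shed little because its pollen has died. Your construct could be correcting two independent defects.

Use next week's flowers from at least three plants per genotype.

1. Stain sections from stages 11 to 13 with toluidine blue. Expect an open septum at 12 and an open stomium at 13, and watch for pollen disappearing.
2. Alexander-stain whole anthers, since dabbing cannot distinguish trapped grains from missing ones. Purple grains contain cytoplasm, while green shells have aborted.
3. Check survivors for three nuclei with DAPI, and test germination.
4. Image cleared anthers at fixed confocal settings, with 405 nm excitation and 420–530 nm collection. Retained endothecium fluorescence suggests altered lignin composition.
5. Pollinate mutant pistils with Col-0 to check female fertility.

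Claim impaired dehiscence only if anthers open late or never, with pollen inside. Normal opening with collapsed grains means you should report pollen abortion and describe the staining separately.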